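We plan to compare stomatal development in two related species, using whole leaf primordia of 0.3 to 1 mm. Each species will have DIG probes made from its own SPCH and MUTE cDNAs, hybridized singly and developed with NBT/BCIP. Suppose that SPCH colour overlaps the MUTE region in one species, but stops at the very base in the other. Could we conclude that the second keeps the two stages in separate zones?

A reviewer might ask about probe mismatch, but your species-specific probes dispose of that.

The weak point is that your difference rests on a blank area in one of two groups. A method working near its limit can record a pattern faithfully in one specimen and truncate it in another, where the sources are fainter or further apart. A difference in visibility then passes for a difference in organization.

In your second species, the blank area could contain isolated cells expressing SPCH. Colorimetric detection can miss them, probably owing to lower sensitivity, making SPCH look strictly basal even when it extends apically into the MUTE region. Nor does a convincing pattern in the first species vouch for the second, since the stain can be broadly right in one relative and misleading in another. You could conclude that SPCH is expressed at the base, but not that the zones are separate.

For that claim, map both species by tyramide-amplified fluorescence. Single DIG probes are adequate for comparing regions, detected with a peroxidase conjugate and Alexa Fluor 488 tyramide. Stain the walls for two days with 1% Calcofluor White in ClearSee, and collect confocal stacks all the way to the tip. Divide each positive cell's distance from the base by primordium length, and plot this against primordium length as a fraction of mature leaf length. Propose separate zones only if the separation persists in those plots.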